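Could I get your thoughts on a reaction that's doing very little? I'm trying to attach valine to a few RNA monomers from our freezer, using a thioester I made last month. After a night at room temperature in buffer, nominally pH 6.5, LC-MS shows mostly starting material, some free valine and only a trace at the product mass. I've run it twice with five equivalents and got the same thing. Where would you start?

I'd start by measuring the pH of the complete reaction mixture with a microelectrode. Aminoacyl thioesters are usually TFA or HCl salts, often carrying extra acid, and five equivalents can pull a dilute buffer well below 6.5, where transfer is very slow. Use about 500 mM MES, adjust after everything has dissolved and recheck after an hour. Avoid Tris, whose amine can react.

Concentration is my next suspect. Water competes with the ribose diol, so thioester molarity matters more than equivalents, and five equivalents over 1 mM monomer may well give only a trace. Try 20 mM monomer with 200 mM thioester in small volumes at pH 6.5, 7.0 and 7.5, using MOPS for the upper two. Sample at 2, 6, 24 and 48 hours. Valine is hindered and slow, so run an alanine or glycine thioester alongside if you have one.

Check too which monomers you have. They need a free 2′,3′-diol, and even then 5′-mono-, di- and triphosphates can be much less reactive than plain nucleosides, probably because the extra charge raises the diol's pKa. Adenosine or uridine makes a good test substrate. The phosphate penalty may not hold everywhere, so run adenosine beside AMP to check.

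Your existing LC-MS data can help distinguish the causes. Plenty of surviving thioester points to a slow reaction, so raise the pH, concentration or time, or try the nucleoside. If it's gone, it either hydrolysed overnight or had degraded in storage, and a fresh proton NMR of the solid will tell you which.

You may also be losing product during analysis, because these esters hydrolyse in neutral or basic eluents and can fragment in the source. Quench aliquots into cold dilute formic acid to about pH 3, run them promptly with an acidic eluent and quantify by UV at 260 nm. Modest conversion is normal for this chemistry.

If you still get only a trace and mainly need the material, activate Boc-valine with carbonyldiimidazole, acylate the nucleotide with that and deprotect briefly with cold TFA.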